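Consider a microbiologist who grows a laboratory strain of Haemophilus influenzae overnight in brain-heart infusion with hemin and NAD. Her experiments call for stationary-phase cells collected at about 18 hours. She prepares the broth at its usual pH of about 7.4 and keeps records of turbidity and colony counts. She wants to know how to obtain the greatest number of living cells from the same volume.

Growing cells acidify this broth, so an overnight viable count depends on the conditions they end in as well as those they begin in.

**Question 1. Which starting pH should she try, and why?**

She should try 9.0. The organism grows well from that start and leaves about four times as many live cells at 18 hours as from 7.5, probably because more acidic waste is neutralized. Staying near the textbook optimum forfeits that benefit.

**Question 2. How should she confirm her choice?**

She should titrate autoclaved broth to 7.5, 8.5 and 9.0 with NaOH, filter it, supplement it freshly and inoculate equally. On three separate days, she should plate at harvest and compute colonies × dilution factor ÷ ml plated. The highest CFU/ml wins. Turbidity is unsuitable because dead cells contribute to it.

**Question 3. When might the answer differ?**

Little is established for other strains, media or harvest times, so each needs its own check. The advice excludes ornithine-supplemented broth, where strains with ornithine decarboxylase drive the pH upward and may barely survive the night.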